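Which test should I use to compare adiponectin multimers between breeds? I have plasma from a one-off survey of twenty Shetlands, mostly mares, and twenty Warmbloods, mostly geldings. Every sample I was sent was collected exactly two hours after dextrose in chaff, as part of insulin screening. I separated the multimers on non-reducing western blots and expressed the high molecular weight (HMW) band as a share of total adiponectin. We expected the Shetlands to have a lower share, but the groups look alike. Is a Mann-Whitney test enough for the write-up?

Reporting that the breeds are alike could bury a real difference at rest. Within two hours, a dextrose meal raises HMW adiponectin, typically by a fifth to a half, while the total appears to stay put. The HMW share therefore goes up. This happens in the animal, so using a blot instead of an ELISA doesn't protect you.

Neither does your uniform timing. The rise tends to be larger in ponies, in lighter animals and in mares, and your Shetland group is all three. A lower resting share could have been pushed up to meet the Warmbloods'.

Here is what I would do.

1. Ask whether the screening lab kept plasma from before the dextrose, and check its feeding records. Blotting those samples is the real fix. Both parts of the ratio must come from the pre-meal tube.
2. If none survives, collect again under identical conditions for both breeds, with hay and concentrates removed for at least three hours. If you repeat the screening too, take adiponectin, insulin and glucose just before the feed, then insulin and glucose at two hours.
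3. Wherever you have both tubes from one morning, subtract the pre-meal result from the two-hour result. Apply a Wilcoxon signed-rank test to the differences, and see how large they are in each breed relative to the gap you expected.
4. Run your Mann-Whitney test on the resting shares, noting that breed and sex are still entangled in your design.
5. If you can't get resting samples, label the data as post-glucose and say that breed differences cannot be separated from responses to the meal.

Don't rescale the bands by a constant, because the response varies widely and is absent in some animals. Adding insulin as a covariate is unlikely to rescue the comparison either.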